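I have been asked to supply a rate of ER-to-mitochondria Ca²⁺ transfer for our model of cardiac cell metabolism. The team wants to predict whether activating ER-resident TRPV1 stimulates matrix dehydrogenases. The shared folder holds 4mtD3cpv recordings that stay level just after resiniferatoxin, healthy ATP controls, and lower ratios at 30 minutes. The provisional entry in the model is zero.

These traces arise when Ca²⁺ escapes SERCA, enters mitochondria, and binds enough sensor to exceed noise. An ATP burst manages that with 4mtD3cpv, but gradual leakage may not, so I cannot justify zero. The late decline could also follow an early gain. Before fitting anything, I will request mito-R-GECO1 recordings for their greater sensitivity, covering baseline and the first minutes at doses reaching 10 µM resiniferatoxin. Because that approach is only lightly tested, I want vehicle and matrix pH controls too. Until then, I will mark the rate as unknown.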